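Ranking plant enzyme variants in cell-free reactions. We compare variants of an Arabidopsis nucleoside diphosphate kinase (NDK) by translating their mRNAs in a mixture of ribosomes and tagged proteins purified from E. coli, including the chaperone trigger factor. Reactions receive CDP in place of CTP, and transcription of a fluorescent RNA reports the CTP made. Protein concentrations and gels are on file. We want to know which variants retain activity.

Leaving out purified NDK is insufficient. A 0.1% impurity in a micromolar component supplies nanomolar host enzyme, making dead variants look active.

1. **Leave out trigger factor too.** Its preparations can retain high NDK activity through stringent repurification, for unknown reasons, and translation works without it. If a variant needs it, use only a batch shown to be clean.

2. **Test each stock before and after cleaning to locate contamination.** Incubate at twice working concentration for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically. Run a CTP-free control, because myokinase needs only ADP.

3. **Give remaining tagged proteins two stringent affinity passes to reduce carryover.** Start with high salt and nonionic detergent, adjusting by assay.

4. **Wash ribosomes, which also carry NDK.** Base buffer is 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute twentyfold in base containing 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Pellet at 150,000 g for two hours at 4°C. Rinse and dissolve in base with 30 mM KCl, then repeat. Clear residual wash by three tenfold dilutions in low-salt buffer, concentrating each on a 30 kDa filter.

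5. **Validate the assembled mixture, because traces add up.** Compare it with a blank and 1.6 and 16 nM NDK, then confirm that wild-type mRNA raises the signal.

6. **Measure yield, since cleaning can lower it.** Retain less purified mixture for expression gels.

This procedure rests on one laboratory's preparations and has not been shown to beat other washes. Decide whether creatine kinase and myokinase can stay by measuring background CTP formation with and without each.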